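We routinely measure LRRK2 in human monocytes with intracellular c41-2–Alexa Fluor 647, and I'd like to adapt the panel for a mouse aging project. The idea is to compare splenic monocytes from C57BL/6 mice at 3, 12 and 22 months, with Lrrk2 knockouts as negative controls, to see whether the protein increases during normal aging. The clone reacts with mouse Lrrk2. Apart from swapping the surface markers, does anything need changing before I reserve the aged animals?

Yes, probably the readout. Wild-type mouse spleen has too little Lrrk2 for this stain and looks like knockout spleen. The antibody likely binds the two species' proteins about equally, but cultured mouse macrophages have only around a fifth of the human amount. I wouldn't stake an aged cohort on old cells making up the shortfall.

Test two or three wild types and knockouts in a single titration run, including old animals if you can spare them. Use WT-Lrrk2 BAC spleen as a positive control, so that you can distinguish scarce protein from bad staining. Retain flow for your wild types only if they pull clear of the knockouts.

The BAC line also offers a way to keep your panel. You would age those mice, process knockouts in every session, and subtract the knockout monocyte median from the BAC monocyte median. You'd have to report that as overexpression, which may not track normal aging.

Given your question, try an N241/34 immunoblot on purified monocytes during the pilot, and reserve the aged mice once one assay shows specific native signal.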